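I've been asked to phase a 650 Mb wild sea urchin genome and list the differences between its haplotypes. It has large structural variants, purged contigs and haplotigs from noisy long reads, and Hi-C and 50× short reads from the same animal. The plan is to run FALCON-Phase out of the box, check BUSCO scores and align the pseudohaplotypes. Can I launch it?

Between my input and my answer sits a step that keeps only what matches something else. Whenever recovery depends on the very property under study, the total shrinks and the remainder is skewed. I remember this from western blots: a spin meant to clear worm debris also pellets membrane proteins, so one that has merely moved looks scarce.

For me, the spin is haplotig placement, and the pellet is any end with no counterpart on the primary. Those ends are among the differences I'm supposed to list. I would report too little divergence and perhaps some missing genes, while conserved BUSCO genes could still look fine.

So I won't launch yet. FALCON-Phase discards sequence outside each haplotig's aligned span, which can add up to tens of megabases. I'll edit the placement script to write zero as the start and full length as the end, keeping the alignment for location. I'll run Merqury now and again on both phases together, looking for almost no growth in missing k-mers at half the homozygous depth. My list will come from unzip-style haplotigs aligned to the phased primary, because pseudohaplotypes would substitute primary sequence wherever a haplotig is lacking.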